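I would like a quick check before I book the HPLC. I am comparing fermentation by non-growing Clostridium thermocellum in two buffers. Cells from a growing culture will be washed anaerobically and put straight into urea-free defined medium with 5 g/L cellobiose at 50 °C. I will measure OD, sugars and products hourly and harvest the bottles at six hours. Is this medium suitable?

Omitting urea is the usual way to stop growth, and its weakness is that fermentation stalls after about 24 hours. Multiday assays therefore call for keeping urea and limiting sulfur. Your bottles are harvested at six hours, well before that stall, so go ahead with your medium.

Check that OD stays level while products accumulate in both buffers. Calculate yields and rates from the cellobiose actually fermented, taking half the moles of released glucose off the moles consumed. Compare the buffers over the same intervals, and describe the cells as nitrogen-deprived.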